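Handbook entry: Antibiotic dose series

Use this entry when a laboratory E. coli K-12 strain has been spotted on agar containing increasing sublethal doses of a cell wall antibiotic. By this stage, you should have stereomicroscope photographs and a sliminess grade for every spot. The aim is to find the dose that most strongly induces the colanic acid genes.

1. Leave the doses unranked for now. Slime can chiefly represent released polymer, so a drier spot retaining its capsule may have much higher expression. This is untested across doses, so measure directly.
2. Repeat the series in matching broth at the same temperature, sampling exponential and stationary phases because rankings can shift.
3. Spin 1 ml at 3,300 × g for 10 minutes. Keep cloudy supernatants in the harvest, since anchored capsule can hinder pelleting.
4. Compare doses by *wza* RT-qPCR, normalized to 16S rRNA and then untreated cells, because transcripts report expression wherever the polymer goes.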